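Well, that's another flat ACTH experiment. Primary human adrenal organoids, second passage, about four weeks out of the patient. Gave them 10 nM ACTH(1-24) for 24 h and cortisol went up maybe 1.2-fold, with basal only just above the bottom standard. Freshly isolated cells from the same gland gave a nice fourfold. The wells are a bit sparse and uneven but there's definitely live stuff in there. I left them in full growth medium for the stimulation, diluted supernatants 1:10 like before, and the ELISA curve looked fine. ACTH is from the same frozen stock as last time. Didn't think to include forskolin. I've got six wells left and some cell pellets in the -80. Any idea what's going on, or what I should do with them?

My best bet is that the cells have dedifferentiated in growth medium, although your dilution could be masking a response.

1. Expansion conditions can favour loss of MC2R and steroidogenic enzymes. Try several days without Wnt, R-spondin and mitogens.
2. Sparse, uneven wells read near the assay floor give unreliable ratios. Rerun any leftover supernatant neat and at 1:2, with matching medium blanks. If you're using Matrigel domes, adult cortical cells tend to spread in them and be lost at passaging, so grow the next batch floating in low-attachment plates without matrix.
3. Stromal cells may have taken over, which would mean returning to earlier cultures.
4. The ACTH may have deteriorated, which is less likely if that stock gave the fourfold response. Use a fresh aliquot.

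Before spending the wells, run qPCR on the pellets for NR5A1, MC2R, MRAP, CYP17A1, CYP11B1 and COL1A1, ideally against fresh cells. Retained NR5A1 with low MC2R or enzymes suggests dedifferentiation, while low NR5A1 with high COL1A1 suggests overgrowth.

Meanwhile, move all six wells to basal medium with about 2% serum for five days. Collect a 24 hour baseline from each, then give two vehicle, two 10 nM ACTH and two 10 µM forskolin for 24 hours, comparing each well with itself.

A response to forskolin alone points to the receptor or peptide. If neither works, harvest for RNA and use unpassaged aggregates from the next gland within the first week or two.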